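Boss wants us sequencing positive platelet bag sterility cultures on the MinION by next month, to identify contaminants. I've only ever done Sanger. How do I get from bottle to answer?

I'd extract DNA straight from the positive bottle and shotgun sequence it with the rapid barcoding kit. That gives a same-day or next-morning identification, and a month is realistic for a pilot alongside your current method.

Order now: R10.4.1 flow cells, Rapid Barcoding Kit V14, a wash kit, AMPure XP beads and a bead-beating extraction kit with inhibitor removal, such as QIAamp BiOstic Bacteremia. You'll also need a Qubit, a NanoDrop, a magnetic rack and a computer with a suitable GPU.

1. Gram stain and subculture aerobically and anaerobically, working in a safety cabinet. Freeze spare broth.
2. Take 1 to 1.5 mL straight into the kit, starting with its own pelleting spin. Skip host depletion, since culture has already enriched the bacteria.
3. Bead beat and extract, since staphylococci and Cutibacterium resist gentle lysis. Include uninoculated broth and a known organism as controls.
4. Quantify by Qubit, aiming for at least 20 ng/µL, and check purity, since one dirty extract can damage the pores all samples share. Clean with 1.8x beads if weak, or if 260/230 is below 2.2 or 260/280 below 1.8. These are rough cutoffs for blood cultures, so watch pore survival in your pilot.
5. Barcode about 200 ng per sample, following the current protocol, then pool, clean up, add adapter and load. Allow about 90 minutes.
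6. Run MinKNOW with high-accuracy basecalling. Around 50 to 100 Mb per sample, usually a few hours, is ample for identification.
7. Classify with EPI2ME wf-metagenomics, excluding human reads. Unlike Sanger, you get thousands of individual reads, so look for a dominant species that fits the Gram film and is well above the blank. Confirm it by mapping to a reference genome.

Expect mostly Cutibacterium acnes and staphylococci, with occasional streptococci, Bacillus or Gram-negative rods. Traces of related species are usually misclassification, and Bacillus cereus group members are hard to separate.

If broth extracts misbehave, suspect SPS, an anticoagulant in many bottles that copurifies with DNA and inhibits enzymes. Try washing the pellet twice, or sequence colonies, which is also best for strain comparison. Nanopore 16S suits low-yield samples, while Sanger 16S remains cheaper for the occasional pure isolate.

Practise loading on a spent flow cell, because air bubbles destroy pores. Then test ten to twenty known or spiked bottles, including a mixture, before reporting anything.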